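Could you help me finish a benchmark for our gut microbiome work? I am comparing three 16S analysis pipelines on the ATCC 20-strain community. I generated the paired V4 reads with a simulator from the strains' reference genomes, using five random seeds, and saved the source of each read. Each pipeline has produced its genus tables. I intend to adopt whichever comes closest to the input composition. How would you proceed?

Go ahead with that ranking. A second supplier's mock matters when real cells are extracted, because a particular preparation can miss its label with every kit. Your reads were simulated, so their composition is known exactly and no cell preparation is involved.

For each seed, calculate true genus shares from the saved read origins. Compute Bray-Curtis dissimilarity between those shares and each pipeline's output, then average over seeds. Choose the lowest, checking for missed or spurious genera. Any large *Bacillus* excess here arises in the analysis and should count against the pipeline.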